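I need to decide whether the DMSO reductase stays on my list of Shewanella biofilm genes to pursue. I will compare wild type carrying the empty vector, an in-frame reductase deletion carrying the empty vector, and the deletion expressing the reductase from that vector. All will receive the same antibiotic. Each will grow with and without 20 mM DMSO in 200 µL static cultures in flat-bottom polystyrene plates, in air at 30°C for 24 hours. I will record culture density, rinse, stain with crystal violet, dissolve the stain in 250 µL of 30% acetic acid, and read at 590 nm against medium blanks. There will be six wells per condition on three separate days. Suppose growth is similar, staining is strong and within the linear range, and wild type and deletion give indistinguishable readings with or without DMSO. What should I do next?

Similar growth makes it unlikely that a difference in cell number is cancelling a difference in attachment. Staining is strong and within the linear range, so neither a weak signal nor saturation explains the match, and the shared vector and antibiotic keep the comparison fair. With three days of replication, I believe that the total stain retained per well is about the same.

But where in the well did that stain come from? A static culture in air contains very different habitats. Cells at the meniscus have oxygen and can build a heavy ring on the wall. Respiration depletes oxygen further down, so cells on the floor are the ones most likely to use DMSO. My 250 µL of acetic acid reaches above the line left by 200 µL of culture, dissolving the ring and the floor film into one number.

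That matters for this particular gene. Suppose the ring supplied nine tenths of the stain. The deletion could then lose half its floor biofilm and lower the total by only five percent, which could easily disappear in the scatter of a crystal violet assay. If cells unable to respire DMSO gathered nearer the air instead, a thicker ring could cancel even a large loss below. Adding DMSO and including the complemented strain do not resolve this, because those wells are pooled in the same way. I have no evidence that either happened, but the result would look just like mine if it had.

Growing everything without oxygen would remove the aerobic ring, but with DMSO as the only electron acceptor the deletion would grow poorly, confusing growth with attachment. It is more informative to keep the present conditions and look at location.

The gene may well prove irrelevant, but I cannot yet tell. I will keep it on the list for one repeat, imaging and quantifying the floor film separately from the ring before dissolving the stain. A DMSO-dependent difference reversed by complementation will earn it further work, and otherwise I will drop it.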